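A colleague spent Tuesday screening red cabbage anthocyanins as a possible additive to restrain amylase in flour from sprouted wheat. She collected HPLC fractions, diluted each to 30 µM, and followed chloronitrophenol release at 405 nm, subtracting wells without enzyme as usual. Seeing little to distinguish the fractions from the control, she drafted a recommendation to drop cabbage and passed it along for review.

Most people would redo the blanks, but those cannot reveal altered product absorbance. Purified black carrot pigments can inflate this readout and hide inhibition. Reports are mixed and cabbage may differ, so she should check by calorimetry before dropping it.

She should inject enzyme once into 1 mM substrate containing 0, 30 or 100 µM pigment, recording power until it returns to baseline. Rate equals starting substrate concentration times baseline-corrected power divided by total heat. If only calorimetry shows slowing at 30 µM, her recommendation should follow calorimetry.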